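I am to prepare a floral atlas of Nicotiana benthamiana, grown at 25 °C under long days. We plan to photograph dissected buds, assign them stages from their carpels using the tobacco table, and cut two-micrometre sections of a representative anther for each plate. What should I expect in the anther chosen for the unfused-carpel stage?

Choosing one representative assumes that specimens alike in one respect are alike in others. Yet a trait that is slow to change can stay put while neighbouring tissues pass through several states. My open-carpel class could thus contain quite different anthers, and a single plate would falsely tie one anatomy to the whole class.

The table suggests no tapetum, but I suspect that the older buds will have an inner one. In short-day Xanthi tobacco, that layer appears some two days before the carpels join. Another species under long days may have a different overlap, or none.

To find out, I'll section several whole buds across the class, noting carpel fusion, inner tapetum and outer tapetum individually, and measuring pistils under 3 mm in section. If open carpels accompany anthers both with and without a tapetum, I'll arrange the plates by pistil length and show each organ's progress separately.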